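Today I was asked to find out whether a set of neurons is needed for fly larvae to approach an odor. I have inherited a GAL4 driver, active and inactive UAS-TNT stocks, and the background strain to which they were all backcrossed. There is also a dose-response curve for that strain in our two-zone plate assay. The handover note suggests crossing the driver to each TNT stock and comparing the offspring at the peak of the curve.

That comparison assumes the active stock does nothing until GAL4 is present. Yet it can apparently reduce attraction on its own, even where wild-type attraction is maximal, and I would mistake that for silencing. Leaky expression or the insertion site might be responsible, though neither is proven. Inactive TNT can't reproduce an active leak, backcrossing leaves the insertion in place, and normal crawling won't exclude a sensory defect. The evidence comes from one odorant and assay, with no general size established, so I must measure it here.

1. I'll make four genotypes: driver with active, driver with inactive, and each TNT stock crossed to the background strain.

2. I'll pilot the three controls at several concentrations and take the lowest at which all are robustly and similarly attracted. This matters most, because I need a dose where driverless active larvae behave normally. If the suggested dose passes, it can stay. I'll fix the choice before seeing silenced larvae.

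3. I'll run all four together, with about 20 plates of 50 larvae per genotype. Each plate gives an index of (O − S)/(O + S), from counts in the odor and solvent zones.

4. I'll fit a two-way ANOVA with driver presence and TNT form as factors. Post-hoc tests must separate silenced larvae from both driver with inactive and active alone. I'll report (driver with active − driver with inactive) − (active alone − inactive alone), with a confidence interval.

5. I'll check that an unrelated driver with active TNT leaves attraction intact, and seek confirmation without TNT, perhaps from a receptor mutant.

If active alone drops as far as the silenced group, I have no evidence for the neurons' role. Until that control is in, I can report only a genotype difference. Even a clean result holds only at my chosen concentration, since equally attractive doses may use different pathways.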